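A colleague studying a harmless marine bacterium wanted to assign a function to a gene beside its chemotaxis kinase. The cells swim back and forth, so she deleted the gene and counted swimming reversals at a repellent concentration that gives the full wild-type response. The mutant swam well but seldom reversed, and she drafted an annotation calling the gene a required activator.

The annotation is premature, because losing an inhibitor could look the same. In Myxococcus, removing a brake raises reversals at low stimulus but almost abolishes them at high stimulus, apparently through over-signaling. Whether this swimmer does likewise needs testing.

She should compare mutant, parent and kinase null from no repellent up through the parent's plateau. Extra reversals at low doses would suggest a lost brake. She should then weaken signaling in the mutant, removing a nonessential amplifier if one exists. Restored reversals at her original concentration would support excess signal.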